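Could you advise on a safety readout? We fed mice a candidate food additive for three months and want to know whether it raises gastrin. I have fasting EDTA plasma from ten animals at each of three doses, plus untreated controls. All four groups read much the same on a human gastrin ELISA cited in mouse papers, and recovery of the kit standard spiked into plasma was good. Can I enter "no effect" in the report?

Your spike was human gastrin, so its recovery says nothing about recognition of the mouse hormone. Even a cited kit can miss a real elevation. Before reporting, assay EDTA plasma from several mice known to have high gastrin, such as acid-deficient mutants, beside matched normal mice. Keep the spikes, and dilute the high plasma into the normal range. Require clear separation of about the expected size. If it is absent or much reduced, your result is uninformative, and you should retest unthawed aliquots by a mouse-validated radioimmunoassay.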